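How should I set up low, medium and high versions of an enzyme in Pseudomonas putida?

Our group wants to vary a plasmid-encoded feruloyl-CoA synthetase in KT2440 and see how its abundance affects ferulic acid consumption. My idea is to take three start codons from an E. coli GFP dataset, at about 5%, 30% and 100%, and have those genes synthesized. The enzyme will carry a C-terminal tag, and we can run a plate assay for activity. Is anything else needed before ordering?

Yes, you need strengths measured on the synthetase. Even within E. coli DH5α, the numbers differ among GFP, RFP and lacZ on plasmids. ATG stays on top in those reporters, with TTG at or above GTG, but the gaps can change roughly tenfold when the upstream parts differ too. That could erase the sixfold spacing between your low and medium versions. Noncanonical codons can also jump the queue: ACT is silent for GFP but exceeds both GTG and TTG in an RFP construct made from other parts.

These effects are known in E. coli. For P. putida, the following is a sensible starting procedure, with the small panel serving as your check.

1. Inspect about ten codons upstream and ten downstream of the start, noting each in-frame ATG, GTG or TTG. One of these might keep translation going when you weaken the intended start.
2. In the final vector, make ATG, TTG, GTG, CAA and TAA versions, leaving everything else alone.
3. Grow three sequence-verified KT2440 clones of each, making fifteen cultures, and collect them at a common growth phase.
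4. Quantify the tagged protein, subtract the empty-vector background, and divide by the ATG value. Considerable signal with CAA or the TAA stop points to a possible second start.
5. If the pattern fits the dataset well enough to keep your three levels apart, use the dataset to nominate codons, then measure each nominee on the synthetase.
6. If it doesn't fit, or a level is missing, put NNN at the start, assemble by Golden Gate, and run your plate assay with the ATG parent on every plate. Library success is unproven in this host, so sequence the hits and confirm their protein levels after regrowth.

An odd codon that reproducibly gives the right amount is worth keeping. Order the five-codon panel now, and assign low, medium and high from your own measurements.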